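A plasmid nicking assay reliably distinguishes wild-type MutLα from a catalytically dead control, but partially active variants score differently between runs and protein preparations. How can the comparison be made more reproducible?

Compare initial rates, normalized to wild type on the same gel, instead of single endpoints. The likeliest problem is that wild type is near saturation while partial variants remain sensitive to every small change in conditions.

1. Find the linear range. Try 10 to 100 nM MutLα with about 5 nM plasmid, sampling at 0, 5, 10, 20 and 40 minutes. Choose conditions where wild type nicks less than about half the DNA, and extend the times for weak variants.
2. Correct for multiple hits. A circle looks the same after one nick or five, so calculate nicks per plasmid as the negative natural log of the supercoiled fraction remaining. Subtract the no-enzyme rate, and correct for the weaker ethidium staining of supercoiled DNA.
3. Standardize the protein. Purify wild type alongside the variants, finish with gel filtration, and quantify intact heterodimer against gel standards. Use single-use aliquots, since marginally stable variants suffer most from thawing.
4. Fix the reaction conditions. Equalize storage buffer in every tube and total salt between runs, since a dilute preparation can add tens of millimolar, which may affect a variant more than wild type. Use a master mix and one batch of plasmid that is at least 90% supercoiled. Keep metal and ATP concentrations constant, because ATP chelates the metal. If you use manganese, make it fresh.
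5. Measure contaminating nuclease. Purify the dead control by the same method, and check that each variant's activity tracks the MutLα peak across column fractions.
6. Replicate by preparation. Aim for three independent preparations, each assayed on two or three days, and include one frozen wild-type reference and one intermediate variant every time.

To locate the variation quickly, assay two preparations of one troublesome variant side by side at matched salt on three days. A consistent gap implicates the preparations, while shared daily shifts implicate the assay. Loss of activity after preincubation at assay temperature suggests instability.

If scores still overlap, report broad activity classes and confirm them in a mismatch-dependent assay with MutSα, RFC and PCNA, which better reflects physiological activation. Run that at both 100 and 140 mM total KCl (or as near as wild type tolerates), because the lower salt can hide an activation defect even when the dead control fails as expected. Whether your variants behave this way is uncertain, so check for activity falling relative to wild type as salt rises, and report each score with its salt concentration.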